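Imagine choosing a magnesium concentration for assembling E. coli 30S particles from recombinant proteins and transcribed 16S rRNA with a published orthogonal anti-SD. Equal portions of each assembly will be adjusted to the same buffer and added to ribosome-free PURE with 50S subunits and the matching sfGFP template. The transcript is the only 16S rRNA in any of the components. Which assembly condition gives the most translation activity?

Rank the conditions directly by blank-subtracted fluorescence. Every translating small subunit contributes to the reading, so

F = B + aE + bW,

where B is background, E and W are active engineered and wild-type 30S, and a and b are their reporter yields.

When wild-type subunits are present, bW needs measuring, because leak differs between labs, from undetectable to about 10% of normal expression. Here all 16S rRNA is engineered, so W = 0 and F − B = aE, however initiation occurs. Choose the magnesium concentration with the largest F − B.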